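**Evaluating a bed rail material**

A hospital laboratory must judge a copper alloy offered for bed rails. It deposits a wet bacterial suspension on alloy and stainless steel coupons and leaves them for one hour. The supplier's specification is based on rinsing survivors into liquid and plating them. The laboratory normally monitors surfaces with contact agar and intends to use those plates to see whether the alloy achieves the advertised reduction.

A log reduction on copper is meaningful only alongside its sampling method. Contact agar and swabs give similar counts on steel, yet contact counts on copper can be 100–1,000 times higher. The difference therefore fails to cancel against the control, and the alloy may appear two to three logs less effective. Injured cells probably recover on the gel but die when rubbed off and eluted.

The laboratory should add swabbing, which more closely resembles the supplier's test. Each method needs its own equal areas of both metals, under matching exposure and culture conditions. For each method, calculate:

R = mean log10(steel count) − mean log10(copper count).

Compare the swab R with the specification, and report the contact R separately as reflecting additional recoverable cells. R(swab) − R(contact) estimates the copper-specific gap. Plate the entire eluate, and express reductions from blank plates as lower bounds.

Evidence is limited to a few strains and products over short exposures, so each alloy requires this comparison. Which result better predicts transfer to patients' hands remains unknown.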